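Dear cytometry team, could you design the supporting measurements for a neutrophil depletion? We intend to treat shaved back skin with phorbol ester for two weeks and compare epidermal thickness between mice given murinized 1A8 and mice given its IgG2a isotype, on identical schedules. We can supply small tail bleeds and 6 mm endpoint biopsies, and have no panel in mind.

Repeated injections could themselves affect inflammation, but your identically dosed isotype group covers that.

What it cannot cover is a change that travels with the depletion. Whenever one contributor to a process is withdrawn and another expands, the endpoint shows only their net effect.

For you, the expanding population may be monocytes, which can rise in blood and inflamed skin even when murinized 1A8 clears neutrophils completely. Why is unresolved. If they stood in for neutrophils, you could miss a real effect, and any difference you did find would have two possible sources.

We therefore propose tracking monocytes in both directions alongside neutrophils, using counting beads, a viability dye, CD45, CD11b, Ly6C, Siglec-F and CD115. Bring blood from baseline, from 24 hours after each dose and from just before redosing, followed by the biopsies. We will report cells per microliter and per fixed skin area, as ratios to control with confidence intervals. A wide interval won't count as stability. If monocytes are elevated in either compartment, you will need to repeat before drawing conclusions. Try rat 1A8 with a separate isotype group, and send us the same samples, because it depletes less well and may not always spare monocytes.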